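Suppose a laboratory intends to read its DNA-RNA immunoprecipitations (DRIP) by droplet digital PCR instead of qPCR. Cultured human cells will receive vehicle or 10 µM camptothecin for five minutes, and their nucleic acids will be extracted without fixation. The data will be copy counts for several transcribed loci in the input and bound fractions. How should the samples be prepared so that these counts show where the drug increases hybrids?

A droplet count registers only hybrids that survive extraction and are captured. After correcting for dilution and background, bound copies divided by input copies is roughly hybrid frequency × survival × capture efficiency. More precise counting cannot separate those factors.

Now consider the DNA at harvest. Camptothecin holds topoisomerase I on nicked DNA. SDS makes those nicks permanent, while time without drug lets them reseal. The nicks probably lower hybrid survival, although that link is unproven. The effect of timing is known: at selected loci, lysing at once conceals short-lived gains and shrinks lasting ones.

This leads to the procedure. Rinse off the drug with PBS, incubate for 15 minutes in drug-free medium, then lyse in 0.5% SDS with 62.5 µg/ml proteinase K. Handle vehicle cells identically, and divide the treated bound-to-input ratio by the vehicle ratio.

Is success guaranteed? No. The benefit is not established across the genome, and hybrid frequency itself may rise during the wait. Use the 15 minutes, and report each ratio as the gain measured after recovery.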